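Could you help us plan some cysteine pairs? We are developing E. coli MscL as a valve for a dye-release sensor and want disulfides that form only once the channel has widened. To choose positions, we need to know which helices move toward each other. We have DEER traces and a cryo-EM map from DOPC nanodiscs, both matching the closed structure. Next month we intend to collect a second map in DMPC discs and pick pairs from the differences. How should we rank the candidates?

Your ranking depends on the second map showing a different state, so change its lipid to DSPC. Thin bilayers ease opening in vesicles, but MscL remains closed in DMPC discs. You could end up designing disulfides from modeling noise. DSPC favors flattened, expanded channels in discs despite being thicker in bulk, possibly because underfilled discs develop tension. The mechanism is unsettled.

First, make the sample. Solubilize DSPC in buffer containing 20 mM cholate and 0.05% DDM. Mix His-tagged MscL, untagged MSP1D1 and lipid at 1:1:80 by moles, allowing room for several rings of lipid. Leave it for 40 minutes at room temperature, strip detergent with adsorbent beads overnight at 4 °C, and purify by nickel affinity. Staying well under DSPC's 55 °C melting point is deliberate, as warming or adding lipid could conceivably relieve the tension. Treat a DOPC control identically.

Second, let DEER decide whether to image. Label a moving helix where function tolerates it, apply power scaling against multispin artifacts, and expect two distances for each pentamer state. Normalize your distribution P and a simulated closed distribution Q to unit sum. Compute the overlap Σ√(PQ) and the earth mover's distance Σ|F_P − F_Q|Δr, with F the cumulative distribution and Δr the bin width. Proceed when repeat preparations show smaller overlap and larger distance than the control.

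Third, collect generously, because expanded particles vary and you may keep only about one per movie. Classify without symmetry first, seeking flatter side views and wider pores. Confirm expansion through increased deuterium uptake near the pore entrance.

Finally, rank helix segments that are apart when closed and adjacent when expanded. Expect to place helices without seeing side chains, so test several neighboring pairs per contact. The state may be only subconducting, and DSPC may not produce it in vesicles, so measure dye release separately.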